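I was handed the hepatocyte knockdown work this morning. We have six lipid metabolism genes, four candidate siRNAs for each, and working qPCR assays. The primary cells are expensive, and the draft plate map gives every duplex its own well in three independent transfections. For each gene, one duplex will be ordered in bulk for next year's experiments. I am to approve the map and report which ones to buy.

That comes to 72 wells before controls. Can I trim it? Separate wells can be wasteful when the four results will just be averaged to rank genes. For that job I would mix the four, run the mixture twice, and put the savings into fresh sequences, because repeats preserve each sequence's off-target effects. Labs disagree about how well that works, so I would first check both formats on some genes against another vendor's siRNAs.

But we are buying one duplex per gene. The differences among the four are exactly what I have been asked to measure. A mixture could silence its target beautifully and leave me with no idea which tube to reorder. Repeats are useful here too, since transfection and qPCR noise could swap the order of two close candidates.

The map stands. I will transfect each duplex alone at the same concentration, normalize to stable reference genes, and express the remaining transcript relative to the non-targeting control. Then I will recommend the duplex with the strongest consistent knockdown and healthy-looking cells.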